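Anything attached to a protein brings its own bulk and chemistry, which can weaken old contacts or create new ones.

In nematodes, a fluorescent tag slightly weakens the developmental regulator LIN-28, although the animals look normal. Deleting sites that repress its gene then fails to cause the defects seen in untagged worms, so the sites seem dispensable.

In a ciliate, an overproduced mutant kinase gathers at ciliary tips when fused to green fluorescent protein, but not when given a red tag. The green tag possibly sticks to itself when concentrated. In both cases, an attachment's effect passes for biology.

**Worked case**

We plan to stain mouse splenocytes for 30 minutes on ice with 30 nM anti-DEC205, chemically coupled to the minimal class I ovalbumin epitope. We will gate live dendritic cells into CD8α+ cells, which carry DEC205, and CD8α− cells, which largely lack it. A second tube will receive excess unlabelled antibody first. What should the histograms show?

Predicting from receptor expression treats the attachment as inert. The peptide corresponds to the tags, and antibody selectivity to the behaviour they distort. The analogies cannot give the direction, but this epitope is known to bind dendritic cells itself, even on ice.

Expect bright CD8α+ cells, a smaller CD8α− shift and only partial blockade, a pattern easily blamed on aggregates. To assign the signal, include an equally loaded isotype conjugate, and add 15 µM free peptide 15 minutes before staining. This should largely remove isotype staining while only reducing targeted staining. Coupled CpG would add another binding route and need its own competitor. To recover selectivity, use a longer peptide or, preferably, genetically fuse full-length ovalbumin to the antibody.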